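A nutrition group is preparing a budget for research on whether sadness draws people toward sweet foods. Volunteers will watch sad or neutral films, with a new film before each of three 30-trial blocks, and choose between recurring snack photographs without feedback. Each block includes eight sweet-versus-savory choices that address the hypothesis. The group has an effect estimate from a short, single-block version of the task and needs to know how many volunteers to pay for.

Settle the trial order before the budget: move all 24 sweet-versus-savory choices into the first block, then calculate power for that contrast. New films can keep changing reported mood while their influence on choices shrinks sharply. An even three-way spread may therefore lose a third to a half of the single-block effect. Because sample size scales roughly with the inverse square of the effect, that would mean paying for two to four times as many volunteers. Evidence for these amounts is limited, so pilot the three-block version and compare choice differences across blocks.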